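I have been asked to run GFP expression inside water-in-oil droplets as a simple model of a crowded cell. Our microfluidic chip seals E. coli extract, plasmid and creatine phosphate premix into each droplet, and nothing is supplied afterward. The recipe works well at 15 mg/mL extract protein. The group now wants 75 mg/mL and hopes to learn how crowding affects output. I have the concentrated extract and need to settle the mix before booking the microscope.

Each droplet is a tiny batch reaction, so I cannot simply keep the premix. The best nucleoside triphosphate (NTP) level rises with extract concentration. At the usual level, these droplets could lose most of their yield, and I would blame crowding for something largely fixable. Magnesium alone is unlikely to rescue them.

I will make the premix without NTPs and define 1× as 1 mM each of ATP and GTP plus 0.67 mM each of CTP and UTP. Then I will try 1×, 2× and 3× in tubes at both extract concentrations, starting with about 14 mM added magnesium. I expect the dense mix to prefer 2× or 3×, while the dilute mix may be inhibited there, so each needs its own optimum. Afterward I will retune magnesium, since each 1× adds about 3.3 mM of nucleotide that binds it.

Dense extract autofluoresces, so I will quantify GFP bands from unboiled samples against purified standards on the same gel. These amounts rest on limited evidence, so I will confirm the choice in droplets on separate days.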